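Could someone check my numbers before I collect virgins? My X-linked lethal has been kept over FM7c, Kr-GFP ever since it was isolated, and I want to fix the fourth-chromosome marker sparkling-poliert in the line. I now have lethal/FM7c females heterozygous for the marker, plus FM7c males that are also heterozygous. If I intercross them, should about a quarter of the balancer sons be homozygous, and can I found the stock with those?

Yes to both. Such schemes fail with the Tubby-marked FM7-A, a translocation whose males depend on an unmarked fourth chromosome carrying their X tip and rDNA. Making another fourth homozygous kills those males. Your line has only ever been over FM7c, which is not implicated, so ordinary segregation is the right expectation.

Screen about 80 balancer sons to get roughly 20 homozygotes. Mate them to virgin lethal/FM7c sisters that also show the marker, and maintain the line as usual. You need neither a different balancer nor a correction to your yield.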